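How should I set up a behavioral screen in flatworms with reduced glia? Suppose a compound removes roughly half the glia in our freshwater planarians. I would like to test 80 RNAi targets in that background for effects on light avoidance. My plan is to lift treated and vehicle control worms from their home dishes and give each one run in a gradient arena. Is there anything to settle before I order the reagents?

First find out whether your treated worms have a deficit that appears after stimulation. Asexual Schmidtea mediterranea depleted of glia by notch-1, delta-2 or su(H) RNAi are nearly normal at phototaxis when rested. Shake them under direct light for 20 minutes and they become slow to reach the dark or never get there, although controls still do fine. Losing glia is probably what makes them vulnerable. Your partial, chemical depletion might behave similarly, and a pilot costs little.

1. Stain a sample of treated and vehicle worms to confirm the extent of depletion.
2. Place rested worms at the center of a covered gradient, and log their positions once a minute for five minutes.
3. Give both groups 20 minutes on an orbital shaker at 50 to 100 rpm, directly below an LED mounted 25 to 30 centimeters away. Use a thermometer to make sure the water does not heat up.
4. Repeat the gradient run, keeping the transfer quick and equally timed. If the vehicle worms falter, reduce the stimulus until they tolerate it.
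5. Give a spare set both runs with no stimulation between them, so you can see what retesting itself does.
6. To ask whether each group beats chance, use Bonferroni-corrected one-sample t-tests against the midpoint for minutes one through five.
7. To ask whether treatment matters, directly compare the groups' changes from the first run to the second. Leave the nonfinishers in, since dropping them discards the worst affected animals.
8. Look at speed and heading to tell sluggish worms from disoriented ones.

With 80 targets, you will be tempted to trim the procedure. A shorter session, or just the lamp or shaker, could be enough. Adopt it only if it matches the full challenge when you run them side by side.

Hold the reagent order until the pilot gives you a clear deficit to screen against.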